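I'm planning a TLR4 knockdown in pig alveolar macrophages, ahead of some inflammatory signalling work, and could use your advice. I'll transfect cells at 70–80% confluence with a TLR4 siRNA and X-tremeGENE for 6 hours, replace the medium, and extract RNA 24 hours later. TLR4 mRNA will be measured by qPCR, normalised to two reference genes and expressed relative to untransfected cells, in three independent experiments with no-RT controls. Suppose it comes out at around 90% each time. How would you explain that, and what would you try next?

With 90% of the message remaining, I am looking at a shift of only about 0.15 qPCR cycles, which is effectively no knockdown. Could a real one be hidden? Besides delivering RNA, the lipid can stress macrophages, the duplex can stimulate innate RNA sensors, and fresh medium can bring traces of endotoxin. Any of these might move TLR4 relative to untransfected cells. However, concealing a 70% knockdown would take a threefold induction that almost exactly cancelled it in every run. Activation can move TLR4 either way, so that seems unlikely.

I next wonder what these cells do to the complexes. Macrophages readily engulf particles and send them to degradative compartments, so plenty of uptake can yield little cytoplasmic siRNA. That could easily explain the whole result, especially in primary cells. In a more transfectable line such as 3D4/21, a weak sequence becomes a stronger suspect. Timing worries me less, since effective silencing usually shows in mRNA by 24 hours.

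My reading is that the knockdown simply failed, most likely through poor delivery or otherwise an ineffective siRNA. I would check the sequence against pig TLR4, then test two or three alternatives at 24 and 48 hours beside a validated positive-control siRNA, a non-targeting siRNA and reagent alone. If the positive control fails, I would titrate the reagent and RNA or switch to electroporation. If only the TLR4 siRNAs fail, I would redesign them. Before the signalling work, I would confirm loss of protein against the non-targeting control.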